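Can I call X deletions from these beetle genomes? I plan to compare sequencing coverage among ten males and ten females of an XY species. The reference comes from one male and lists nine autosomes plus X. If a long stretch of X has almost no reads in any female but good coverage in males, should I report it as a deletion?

A deletion call could describe the loss of something that was never on the X. Assemblies listing no Y can contain male-only blocks, as tree shrew TS_3.0 does, probably through Y misassembly. Depth-based assignment also works in insects, so check your beetle.

Normalise each individual to its autosomes, retain zeros, and calculate windowed female-to-male depth. Expect about two for X-specific sequence. As a first cutoff, flag anything below roughly 0.3 as candidate Y, although Y can score higher. Confirm by male-specific PCR, then take misplaced stretches out of your X deletion analysis.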